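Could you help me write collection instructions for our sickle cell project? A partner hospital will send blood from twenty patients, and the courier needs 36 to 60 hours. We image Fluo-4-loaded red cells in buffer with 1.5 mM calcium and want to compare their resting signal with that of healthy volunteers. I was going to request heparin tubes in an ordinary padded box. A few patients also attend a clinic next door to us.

Request citrate-phosphate-dextrose-adenine (CPDA) tubes shipped at 4°C instead. This is the change that matters most. In warm heparin, red cells use up glucose, lose ATP and become leaky to calcium, so they look too bright in your buffer. Warm EDTA does not rescue them. Cold slows the decline, and CPDA feeds the cells, which also helps if a box warms up. Its citrate has little effect on the resting signal once calcium is restored.

1. Run a pilot with your nearby patients and some volunteers. Other laboratories have had mixed results, and sickle cells may keep less well than the healthy cells behind this advice. Image blood fresh and after 24, 48 and 72 hours in cold CPDA, shaking it occasionally. Divide each result by that person's fresh result, and allow only delays whose drift is small beside your expected group difference.
2. Tell the hospital to fill each tube to the mark and refrigerate it straight away. They must not substitute plain citrate, which has no glucose or adenine.
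3. Have them pad the tubes away from the cold packs so nothing freezes. Every box should also hold a healthy volunteer's blood, treated the same way.
4. On arrival, wash and load the cells in buffer with glucose and calcium. Calcium may overshoot when first restored, so follow the signal over time and choose one waiting period on the plateau for all samples.
5. Using blood set aside before washing, calculate percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. The cells that burst may be the very ones you wanted to see.

Report the signal as relative fluorescence, since Fluo-4 will not give you concentrations. If patient blood proves unstable over the courier's timescale, image at the hospital or invite the patients to your laboratory.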